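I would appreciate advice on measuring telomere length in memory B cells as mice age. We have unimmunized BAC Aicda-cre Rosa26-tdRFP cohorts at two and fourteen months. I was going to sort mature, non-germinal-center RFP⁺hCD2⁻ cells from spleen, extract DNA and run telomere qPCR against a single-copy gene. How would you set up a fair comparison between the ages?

A permanent Aicda label can be acquired during B-cell development, so transitional cells reveal how much labeling precedes any memory. Their naive descendants survive a maturity gate and may form most of your young sample. An apparent telomere difference could therefore reflect a changing cell mixture.

First, estimate the developmental share in each mouse as the labeled percentage of T2 cells divided by the labeled percentage of mature non-germinal-center cells. This assumes equal survival and unchanging labeling, which is less certain in old animals. Other groups' findings are mixed, so measure both cohorts yourself.

Most importantly, compare cells with independent evidence of memory at both ages. After dumping CD3⁺ and CD138⁺ cells, gate CD93⁻CD43⁻CD38⁺GL7⁻ RFP⁺hCD2⁻ B cells and keep only the IgM⁻IgD⁻ subset, preferably verified by IgG or IgA. Losing unswitched memory is a worthwhile cost that you should report. Combine age-matched spleens if DNA is limiting.

Use some DNA to check enrichment, comparing the proportion of mutated JH4 introns with those in unlabeled naive and germinal center cells.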